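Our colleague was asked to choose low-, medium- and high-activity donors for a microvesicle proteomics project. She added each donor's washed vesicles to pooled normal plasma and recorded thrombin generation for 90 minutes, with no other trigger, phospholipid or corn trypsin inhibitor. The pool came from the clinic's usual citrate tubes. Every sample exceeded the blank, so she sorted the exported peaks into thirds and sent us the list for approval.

The list should wait, because exceeding the blank does not make a sample measurable. Plasma tissue factor pathway inhibitor (TFPI) damps weak vesicles even with those additives omitted. Their curves start late, repeat poorly and often remain unfinished. Unfinished curves lack the alpha-2-macroglobulin correction, so their peaks read high and donors can land in the wrong third. Excluding them would strip out the low group.

She should inspect the tails and repeat the ranking with TFPI blocked:

1. Prepare a double-spun pool from low-contact-activation citrate tubes, such as Sarstedt Monovette, discarding the first tube. Evidence on tubes is limited, so the clinic's type needs a blank test before reuse.
2. Incubate the plasma with inhibitory anti-TFPI antibodies for 15 minutes at 37°C. Begin at 100 µg/mL and titrate against weak samples and blanks.
3. Rerun every donor with the same additives omitted, using treated plasma for calibrators too.

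When treated blanks remain flat for 90 minutes and the weakest curves return to baseline, she can select donors by peak.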